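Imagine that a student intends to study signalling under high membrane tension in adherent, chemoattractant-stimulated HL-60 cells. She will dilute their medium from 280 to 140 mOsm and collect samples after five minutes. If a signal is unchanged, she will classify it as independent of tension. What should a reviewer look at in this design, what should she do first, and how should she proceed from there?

The detail that stands out is the twofold dilution, with tension assumed to follow.

1. Why does that detail matter?

In these cells, 140 mOsm leaves polarity intact and tether force not detectably higher. At 70 mOsm, polarity disappears and force rises by about half, roughly doubling apparent tension. Her unchanged signal might therefore come from cells whose tension barely moved.

2. What should she measure before collecting samples?

She should measure tether force in her own cells, as the effective dose is not consistent between labs. She pulls single tethers from the same cells before, just after and five minutes after adding one volume of water, three volumes of water or isotonic medium. The chemoattractant concentration stays fixed throughout.

3. How do the readings determine her next step?

A rise at 140 mOsm lets her keep that dose. A rise only at 70 calls for testing intermediate doses and choosing the mildest that works. No rise at either calls for checking the assay and trying stretch. She then collects her samples under the condition that raised force.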